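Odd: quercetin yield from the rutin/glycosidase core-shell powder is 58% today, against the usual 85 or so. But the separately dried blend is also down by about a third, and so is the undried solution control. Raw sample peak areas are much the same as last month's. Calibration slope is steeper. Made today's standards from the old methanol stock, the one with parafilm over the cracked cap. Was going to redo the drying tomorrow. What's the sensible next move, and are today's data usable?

Hold off on the drying and make a fresh quercetin stock. Methanol has very likely evaporated through the cracked cap, since Parafilm is a poor solvent barrier. Stronger standards give a steeper slope and make every sample read low, which fits your unchanged peak areas and the drop in the undried control.

- Compare the slopes now. Today's should be about 1.47 times last month's (85 divided by 58) if this explains everything.
- Prepare the new stock from solid, allowing for purity and hydrate form, and ideally check it against a second weighing.
- Run old and new standards together at the same nominal concentration. Expect the old one to give roughly 45 to 50% more area. If they agree, check dilutions, injection volume, wavelength and integration against last month's method.

Today's data should be usable. If the fresh slope matches last month's, recalculate from the existing peak areas and record why, keeping the original results. Reinject a retained sample or two if you can, storing them cold and dark because quercetin degrades in solution. Avoid simply scaling the results to 85%. Comparisons with today's solution control already stand, since the calibration error cancels, and they suggest the powder is performing normally.

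Keep the new stock in small amber vials with PTFE-lined caps, and review any other runs calibrated since the cap cracked.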